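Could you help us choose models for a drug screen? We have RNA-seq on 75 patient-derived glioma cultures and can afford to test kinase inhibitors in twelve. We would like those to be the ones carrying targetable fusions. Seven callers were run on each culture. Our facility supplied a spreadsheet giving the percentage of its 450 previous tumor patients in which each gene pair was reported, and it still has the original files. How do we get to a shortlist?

Ask for those original files. A single percentage hides which programs contributed, and one noisy program can make a real target look like routine background. You could end up leaving your best model in the freezer.

1. Rebuild both datasets with standardized, unordered gene pairs, preserving each caller's name, orientation, breakpoints and reads.
2. Require three of seven callers within a sample as your starting threshold.
3. Only then measure recurrence, as previous patients passing that threshold divided by 450. Reject pairs above 10%, raising this if any true driver comes close.
4. Tabulate recurrence by program too. When just one habitually reports a pair, judge it on the other six.
5. Drop likely read-throughs (same strand, under 200 kb apart) and pairs for which no caller finds four reads.
6. Exempt established drivers such as FGFR3–TACC3 when two callers agree, and inspect their solitary calls.

Steps 3 and 4 rest on inference, so try them on diluted positives and confirmed cases, excluding each from the background, with step 6 on and off. Then choose twelve among cultures whose fusions retain the kinase domain.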